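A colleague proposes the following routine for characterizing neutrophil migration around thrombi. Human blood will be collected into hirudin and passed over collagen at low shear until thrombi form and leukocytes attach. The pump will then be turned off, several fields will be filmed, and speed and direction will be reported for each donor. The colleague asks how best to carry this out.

The pump goes off just before the measurement begins. In this system, halting flow makes healthy neutrophils crawl more slowly and lose their normal upstream bias, so the routine could report a defect in donors who have none. Substituting a buffer wash at 200 s⁻¹ produces the same problem.

Please revise the imaging step. Label the cells in the blood itself, load enough to last through every field, and measure speed and angle to the flow with whole blood perfusing continuously at 100 s⁻¹.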